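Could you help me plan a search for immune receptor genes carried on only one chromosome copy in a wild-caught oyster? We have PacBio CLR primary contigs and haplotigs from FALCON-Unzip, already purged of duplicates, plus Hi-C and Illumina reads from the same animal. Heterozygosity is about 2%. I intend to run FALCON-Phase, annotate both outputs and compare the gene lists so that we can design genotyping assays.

Fix haplotig placement first. By default, FALCON-Phase keeps only each haplotig's aligned span, so structurally different ends can vanish, potentially taking tens of megabases and your receptors with them. Edit the placement script to report haplotig start as zero and end as full length, keeping the aligned position on the primary. Run Merqury with your Illumina reads before and after phasing, pooling both phases. Missing half-depth k-mers should barely increase. Find candidates by aligning unzip-style haplotigs to the phased primaries, since pseudohaplotypes fill gaps with primary sequence. Confirm absences with depth and breakpoint-spanning reads.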